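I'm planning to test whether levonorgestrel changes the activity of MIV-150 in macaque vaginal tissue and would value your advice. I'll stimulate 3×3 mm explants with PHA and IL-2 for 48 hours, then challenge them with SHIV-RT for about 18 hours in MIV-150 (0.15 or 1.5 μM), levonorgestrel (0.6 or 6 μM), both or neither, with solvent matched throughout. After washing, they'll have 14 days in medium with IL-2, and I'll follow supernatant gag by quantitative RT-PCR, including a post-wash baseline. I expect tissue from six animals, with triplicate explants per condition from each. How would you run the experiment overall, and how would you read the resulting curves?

Let's follow a CD4 T cell in the explant. It spends two days being activated, and although some neighbours migrate out, those remaining are good targets. Virus and drugs then arrive together. MIV-150 enters quickly and blocks reverse transcription, while levonorgestrel has 18 hours to act. After washing, some of each lipophilic drug lingers, and IL-2 sustains the cell while any established infection spreads. We are therefore measuring protection around challenge, with little information about long-term hormonal effects.

Could our cell simply be poisoned and make less virus? Toxicity would have to remove much of the target population to mimic strong inhibition, which is unlikely with these concentrations for 18 hours. The levonorgestrel-only arms help, and we can check viability in spare explants given the highest combination.

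Our cell may also be fully protected at both MIV-150 doses, since this is a nanomolar inhibitor. Tissue binding reduces that margin, but if both doses suppress completely, we could miss a modest potency shift. That limits how much we claim, while still testing whether protection holds.

So we can run it as planned, distributing 27 explants per animal across the nine conditions, keeping them moist during transfers and washing identically. We sample after washing and on about days 3, 7, 11 and 14, replacing a fixed volume. Productive infection should give rising or sustained gag despite medium changes, whereas leftover inoculum declines. For animals whose controls become infected, we compare log cumulative gag from day 3 onward within each animal, setting MIV-150 against solvent and each combination against its matching levonorgestrel arm. We most likely see strong suppression with or without hormone, meaning activity is retained at these doses. More breakthrough with the combination, beyond any effect of hormone alone, would suggest interference. If everything treated with MIV-150 sits at the floor, we need lower doses before claiming unchanged potency.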